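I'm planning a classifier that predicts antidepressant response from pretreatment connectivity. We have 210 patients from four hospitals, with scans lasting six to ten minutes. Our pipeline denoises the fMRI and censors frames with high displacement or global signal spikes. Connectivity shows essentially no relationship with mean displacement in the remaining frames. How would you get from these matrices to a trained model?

First establish whether the matrices reflect how much data patients lost. Your displacement average excludes the censored frames, so it can pass while heavily censored scans remain biased. A classifier could learn that bias.

1. Set aside your test patients. For the training set, tabulate mean displacement, censored count and proportion retained.
2. Within each hospital, correlate all three with every connection. Permute each across patients to generate nulls, and aim for over 95% shared area between observed and null densities on every measure.
3. If any fails, reconsider denoising. Remove corrupted or unfixably misnormalised scans, and outliers with motion above Q3 + 3 × IQR or retention below Q1 − 3 × IQR, where IQR is the interquartile range. Judge loss by proportion, because counts penalise your longer scans.
4. Recheck, dropping the lowest-retention patients one by one if needed. If that takes many, change the denoising.
5. Freeze these decisions, report overlaps before and after, and then train with cross-validation.

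Passing this conventional cutoff does not guarantee unbiased predictions, so also check whether held-out predictions track retention.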